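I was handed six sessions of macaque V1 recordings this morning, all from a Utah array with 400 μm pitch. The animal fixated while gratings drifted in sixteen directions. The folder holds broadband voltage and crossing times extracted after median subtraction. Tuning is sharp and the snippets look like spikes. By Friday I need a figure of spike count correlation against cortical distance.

I could simply correlate the supplied counts, but I don't yet know what triggered them. The median only takes out the array-wide signal. More local background can still drag several electrodes over threshold at once, and neither attractive snippets, sharp tuning nor a falloff with distance would rule that out.

It would matter, too. With Poisson-like counts and a shared artifact fraction c, I would measure about c + (1 − c)r_true. A tenth of events being shared would nearly double a true 0.10.

So I'll first find each pair's fraction of crossings within ±0.5 ms. Chance is the partner's rate times 1 ms, or 4% at 40 spikes/s. If the excess is widespread, discarding a few channels won't help, and I'll redo detection from broadband:

1. I'll run a third-order 300 Hz Butterworth high-pass forward and backward, drop dead channels and subtract the median to get X.
2. I'll factor the channel covariance as EΛEᵀ and build W = E(Λ + εI)^(−1/2)Eᵀ, with just enough ε to stabilize tiny eigenvalues. This ZCA whitening keeps outputs tied to electrodes, which my distance axis needs.
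3. I'll flag events beyond 3σ in WX.
4. I'll recompute the covariance from X without those events, rebuild W and apply it to all of X. Otherwise the spikes themselves would shape the correction.
5. I'll detect negative crossings at 6σ of the whitened background, align them to their minima and inspect waveforms before settling on that threshold.
6. I'll discard deflections beyond 20σ and keep the lower of any two minima within 0.2 ms.

Then I'll plot coincidences and correlations against distance for both versions. The excess should mostly go, with rates and waveforms largely intact. If rates drop, I'll match them before comparing, since lost spikes also lower correlations. The method rests on limited evidence, so I need this comparison. My caption should also note that drift and multiunit pooling may still raise the values.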